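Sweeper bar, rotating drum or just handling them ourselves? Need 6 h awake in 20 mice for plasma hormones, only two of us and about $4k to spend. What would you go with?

I'd use gentle handling, mostly with novel objects. Two people can manage a single six hours, and it leaves your $4k for assays. That budget is unlikely to buy enough commercial chambers.

1. Habituate all mice to you and the room for a few minutes daily for five to seven days, keeping their usual cage mates.
2. Run four days of five deprived mice, each with time-matched undisturbed controls in a separate quiet space. If 20 is your total, run two days of five plus five.
3. Start at lights-on. Add objects or nesting material when mice settle, then tap the cage or use a soft brush, without picking them up. Swap shifts hourly, with both of you present for the difficult last two hours.
4. Stagger cage starts and alternate groups at collection. Take blood within two to three minutes of touching the cage, before corticosterone rises.
5. Collect into chilled EDTA tubes, spin at 2,000 g for 10 to 15 minutes at 4 °C and freeze aliquots at minus 80 °C. Acyl ghrelin needs a protease inhibitor such as AEBSF at collection, then acidified plasma.

Deprived mice can eat extra or lose weight despite free chow, shifting insulin, leptin and ghrelin. This varies between labs, so pilot it, weighing the food and comparing each mouse's final weight with the same hour on two baseline days. If they eat extra, match intake. If weight falls, pair-feeding isn't enough, so add undisturbed mice fasted to a similar loss.

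A sweeper bar is better for repeated deprivation, especially if you can borrow one. I'd skip the drum, because forced walking alters hormones itself.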